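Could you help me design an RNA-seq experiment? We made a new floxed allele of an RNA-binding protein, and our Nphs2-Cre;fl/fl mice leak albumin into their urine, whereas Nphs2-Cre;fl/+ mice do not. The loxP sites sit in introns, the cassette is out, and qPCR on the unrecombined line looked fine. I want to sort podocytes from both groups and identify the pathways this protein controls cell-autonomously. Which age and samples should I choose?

Before sequencing, measure urinary albumin and glomerular staining for your protein in Cre-negative fl/fl mice, alongside age-matched wild types and your existing groups. An allele can pass all your checks yet yield almost no protein anywhere, so your gene list could reflect injury originating outside podocytes.

If those mice are normal, sort cells just before leakage begins. If they are mildly affected, sequence them as the baseline for Cre-dependent changes. If they leak as much as your mutants, cell-autonomous claims must wait for a better allele or podocyte-specific rescue.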